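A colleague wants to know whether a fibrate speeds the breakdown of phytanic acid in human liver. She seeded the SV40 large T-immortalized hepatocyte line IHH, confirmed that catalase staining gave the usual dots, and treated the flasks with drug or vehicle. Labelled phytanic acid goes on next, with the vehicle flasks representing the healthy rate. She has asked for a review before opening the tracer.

Most people would start with catalase staining, but it tests only PTS1 import. IHH cells lack PEX7, the receptor for the separate PTS2 route, so phytanoyl-CoA hydroxylase stays cytosolic. Expect markedly low α-oxidation and plasmalogens even in her vehicle flasks, despite normal β-oxidation. She should move the experiment to HepG2 cells, or control skin fibroblasts if liver origin is dispensable. The evidence comes from one IHH stock, so she can check hers by staining thiolase and catalase alongside HepG2. Diffuse thiolase with punctate catalase reveals the defect.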